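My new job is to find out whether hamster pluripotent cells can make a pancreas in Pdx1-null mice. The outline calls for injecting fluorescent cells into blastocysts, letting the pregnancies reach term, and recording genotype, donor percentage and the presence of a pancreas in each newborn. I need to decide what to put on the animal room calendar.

A hasty report of "no pancreas" could confuse dead rescues with incapable cells. In Osr1-null mice, rat kidneys require substantial chimerism, yet strong chimeras die by about E14.5, probably from heart defects. My species pair and organ may behave differently, so I must check survival before trusting newborns. I will dissect a few litters soon after the pancreas normally appears and one or two later, recording viability and plotting organ formation against donor fraction by genotype. Finding only weak chimeras would leave the question open. Births go on the calendar only if rescued nulls persist.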